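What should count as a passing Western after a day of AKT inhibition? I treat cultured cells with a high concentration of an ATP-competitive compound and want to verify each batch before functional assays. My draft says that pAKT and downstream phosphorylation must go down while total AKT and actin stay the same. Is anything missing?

That draft would fail batches in which the drug worked. Lengthy treatment can decrease total AKT, and these compounds usually raise pAKT, though it sometimes falls.

Require lower pS6, backed by pPRAS40 or pGSK3β, and assess loading with actin or a protein stain. Tolerate AKT loss without demanding it. Score each band as its loading-corrected intensity divided by the corresponding vehicle value. Before starting functional assays, use about three independent trial runs to learn pAKT's direction and fix cutoffs that vehicle variation alone cannot meet.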